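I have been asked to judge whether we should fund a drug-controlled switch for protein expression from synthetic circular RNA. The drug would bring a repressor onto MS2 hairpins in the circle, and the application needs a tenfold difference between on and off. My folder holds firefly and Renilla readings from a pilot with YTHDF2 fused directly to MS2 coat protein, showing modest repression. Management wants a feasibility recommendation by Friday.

My forecast depends on the effector, because the available range is about one divided by the remaining output. YTHDF2's typical 40% repression, on plasmid-derived circles, gives under twofold. Tethered CNOT7 or DCP1A can remove over 90% of a synthetic circle's output, allowing tenfold or more. Their links to tails and caps do not disqualify them, since even inactive CNOT7 represses. That evidence is narrow, so I will recommend testing both direct fusions first, dividing firefly/Renilla by a Flag-MCP control. If either reaches 0.1 or less, we should try drug-controlled recruitment.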